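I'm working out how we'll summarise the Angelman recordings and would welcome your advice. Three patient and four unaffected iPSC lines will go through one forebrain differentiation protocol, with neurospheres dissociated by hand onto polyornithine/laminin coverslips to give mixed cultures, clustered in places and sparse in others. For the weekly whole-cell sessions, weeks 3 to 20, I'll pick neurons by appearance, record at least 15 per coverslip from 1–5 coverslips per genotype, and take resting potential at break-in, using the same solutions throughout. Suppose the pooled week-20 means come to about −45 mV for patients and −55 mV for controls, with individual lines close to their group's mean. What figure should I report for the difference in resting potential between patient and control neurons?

Let's put the two means on the board: −45 minus −55 gives +10 mV. Before we keep that number, we should ask whether anything in the measurement shifts one group more than the other.

First we have the liquid junction potential, which is roughly 10 to 15 mV with a typical gluconate internal solution. That is as large as our effect, but the solutions are the same throughout, so it moves both means equally and drops out of the subtraction. It matters only for the absolute values.

Next we have leak around the seal, which makes small, high-resistance neurons read too positive. Taking rough values, a 10 GΩ seal on a 1 GΩ cell costs about 5 mV. If patient cells had twice that input resistance, they would lose about 4 mV more. To manufacture the whole gap, we would need a much larger mismatch or consistently poor seals, and nothing here suggests either. A glance at the seal and input resistances will tell us how much room there is for it. Reading at break-in also keeps dialysis to a minimum.

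Finally, we are choosing cells by eye from patchy cultures, where clustered neurons may be more mature than isolated ones. That adds scatter, but to create 10 mV it would have to steer us to different kinds of cell in each genotype, line after line. With one protocol and every line near its group's mean, an odd coverslip or line is an unlikely explanation.

So we report that patient neurons rest about 10 mV more depolarized than controls at week 20, at −45 versus −55 mV. We calculate the final estimate and its confidence interval from the three patient and four control line means, which should give nearly the same figure, and state whether the absolute potentials were corrected for the junction potential.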